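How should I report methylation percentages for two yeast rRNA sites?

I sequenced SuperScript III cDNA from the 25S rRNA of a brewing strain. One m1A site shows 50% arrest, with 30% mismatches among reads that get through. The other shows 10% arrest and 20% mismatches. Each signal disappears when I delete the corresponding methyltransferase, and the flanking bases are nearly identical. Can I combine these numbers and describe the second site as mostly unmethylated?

You can combine them, but the result is only a floor. Use s = a + (1 − a)m, where a is arrest and m is the mismatch fraction. Assuming that your library captures truncated and read-through cDNAs equally, report 65–100% and 28–100%.

Your second site might even be the more methylated one. SuperScript III sometimes copies m1A correctly, leaving no trace, and near-identical flanks do not ensure that this happens equally often. The shortfall can be large enough to make a mostly methylated site look mostly unmethylated. Your deletions establish what causes the signal, but say nothing about how much goes unseen.

They do let you separate the sites for nucleoside LC-MS. Purify 25S rRNA from the wild-type and single-deletion preparations you sequenced, digest it, and include isotope-labelled internal standard. Multiply m1A/A by the number of adenosines in 25S. Each deletion gives the remaining site's occupancy, to about 10%, and the two should sum to the wild-type value.

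Unequal detection has been little studied, so there is no stock correction, and oligonucleotide curves may not transfer. Calculate s divided by occupancy to see how well each of your sites is detected.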